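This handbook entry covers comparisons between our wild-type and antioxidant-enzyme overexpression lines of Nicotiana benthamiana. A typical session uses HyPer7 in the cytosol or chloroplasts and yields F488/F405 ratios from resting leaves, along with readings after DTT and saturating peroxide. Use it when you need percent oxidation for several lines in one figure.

1. Compare 10 mM DTT with mock at three minutes in every line and compartment. Limited evidence shows that DTT can oxidise HyPer7 when redox balance is altered.
2. Reject DTT unless the ratio falls, because an inflated minimum understates oxidation.
3. Obtain a replacement from compartment-targeted ascorbate peroxidase, verified against a control lacking it. Omit DTT, which can raise that ratio.
4. Without a valid minimum, use labelled wild-type endpoints throughout. If maxima differ, report ratios relative to wild-type mock instead.
5. With accepted endpoints, calculate 100 × (R − Rmin)/(Rmax − Rmin). Distrust differences absent from raw ratios, since they implicate the references.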